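Anyone expressing proteins would assume that a plasmid does nothing in a host lacking the polymerase for its promoter. Yet I read that a vitamin B12 uptake plasmid can improve the activity of a B12-dependent enzyme in just such a host, possibly through stray transcription from its many copies.

My other reading concerned SIRT1. A knockdown can look convincing across whole cells while plenty of the protein still reaches a DNA break, perhaps because one site needs so little. Both make me wary of an "off" that nobody has measured where it matters.

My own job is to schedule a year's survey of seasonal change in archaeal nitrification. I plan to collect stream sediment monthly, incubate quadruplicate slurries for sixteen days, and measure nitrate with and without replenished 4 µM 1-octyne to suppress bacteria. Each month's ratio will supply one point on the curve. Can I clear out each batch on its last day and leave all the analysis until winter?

My curve depends on an unmeasured "off" as well. The treated bacteria are my silent plasmid or depleted protein, and any nitrate they produce will be scored as archaeal. If inhibition varies between collections, I could draw a seasonal cycle that archaea never went through, having thrown away the material needed to check it. Seasonal variation is only my suspicion, but substantial bacterial activity can persist in stream sediment under this very dose, replenishment included.

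So the schedule needs more in it. Every month I'll include acetylene and no-ammonium bottles, and freeze sediment from all treatments on days zero and sixteen. I'll run qPCR for bacterial and archaeal amoA on the first batch before collecting the second, and on every later batch too. Wherever bacterial copies and nitrate rise together under octyne, I'll fit that month's treatments jointly, with a fresh estimate of the uninhibited fraction, before adding its point to the curve.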